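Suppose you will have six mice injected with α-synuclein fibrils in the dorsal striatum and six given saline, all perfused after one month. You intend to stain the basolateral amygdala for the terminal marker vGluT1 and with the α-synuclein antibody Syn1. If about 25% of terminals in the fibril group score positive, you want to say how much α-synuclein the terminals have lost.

1. What should you do first? Stain adjacent sections with a second antibody, Syn9027. In this model it labels about three quarters of terminals against Syn1's quarter, for reasons not yet pinned down.

2. Does 25% positive mean 75% lost? No. Mean intensity falls by roughly a third with both antibodies. Calculate that as 100 × (1 − fibril mean / saline mean), using background-subtracted averages per mouse.

3. What should you present? Scale intensities to each antibody's saline mean and test several identical cutoffs above background. Present intensity and positive fraction for both, without declaring Syn1-negative terminals empty.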